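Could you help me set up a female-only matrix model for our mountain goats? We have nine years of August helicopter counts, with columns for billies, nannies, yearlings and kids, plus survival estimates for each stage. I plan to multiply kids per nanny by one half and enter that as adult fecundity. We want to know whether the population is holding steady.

That calculation would probably understate growth. Despite your yearling column, observers can record an unknown, changing share of yearlings of both sexes as nannies.

Calculate each year's R = kids / (nannies + all yearlings), which those mistakes cannot alter. Then model female kids as 0.5 × R × (A + 2Y), with A adult and Y yearling females at the same census as the kids. Yearlings appear even though they do not breed, because they diluted R. Doubling them restores the omitted males, assuming your flights encounter both sexes of yearling equally.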